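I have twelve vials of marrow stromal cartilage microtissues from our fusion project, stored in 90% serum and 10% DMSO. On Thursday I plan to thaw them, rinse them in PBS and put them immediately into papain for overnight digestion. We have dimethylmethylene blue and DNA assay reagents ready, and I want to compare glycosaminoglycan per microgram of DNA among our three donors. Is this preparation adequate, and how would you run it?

Most people would simply rinse in cold PBS and digest, and that is right here. Abrupt transfer to protein-free liquid matters when thawed microtissues must survive and fuse, because killed surface cells can leave persistent, matrix-poor seams. Yours go immediately into papain, so no joints will form and stepping the serum down offers nothing.

Rinse every sample briefly and identically, drain well and digest overnight at about 60 °C. Assay glycosaminoglycan and DNA from the same digest, using standards and blanks prepared in digestion buffer, then compare the ratios.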